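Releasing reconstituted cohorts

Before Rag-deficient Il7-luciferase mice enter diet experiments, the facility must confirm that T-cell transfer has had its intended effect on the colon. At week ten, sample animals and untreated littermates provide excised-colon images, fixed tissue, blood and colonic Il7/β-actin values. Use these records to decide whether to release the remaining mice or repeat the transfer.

Successful transfer shrinks the epithelium that supplies both Il7 and much of the reference RNA. Requiring both readouts to fall could therefore reject a good cohort.

1. Confirm engraftment by flow cytometry, because neither Il7 assay counts T cells.
2. Look for less light, shorter crypts, fewer producers and a lower Ki67-positive fraction. These indicate reversal of IL-7-driven hyperplasia.
3. Accept a modest increase in Il7/β-actin, and never repeat a transfer for that reason alone. Normalization hides most epithelial loss, while T cells consume IL-7 and appear to relieve the repression it exerts through its receptor.
4. Divide relative light by relative producer number, each expressed against untreated littermates. This approximates activity per cell and should shift the same way as qPCR. Release the cohort if these checks agree.
5. Investigate disagreements before deciding. Colitis adds leukocyte RNA, and antibiotics leave less hyperplasia to reverse.
6. Verify the pattern in this colony before setting numerical limits, because other laboratories have had mixed results.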